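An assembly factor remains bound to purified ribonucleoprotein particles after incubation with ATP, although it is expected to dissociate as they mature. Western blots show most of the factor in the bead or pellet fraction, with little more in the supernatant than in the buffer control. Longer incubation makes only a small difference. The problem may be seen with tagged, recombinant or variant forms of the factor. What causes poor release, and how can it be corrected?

Most often, the purified particles lack something needed for release. ATP only helps if the responsible ATPase and its partners are present, and these often bind transiently and wash away. Purify more gently, at around 100 mM salt, and add back the release enzyme or a little cell extract. Include GTP if a GTPase might act first. A reasonable starting point is 2 mM ATP, 5 to 10 mM magnesium and a regenerating system for 30 to 45 minutes at 25 to 30 °C.

The next possibility is the factor itself, and this becomes the likeliest if only modified forms are affected. A tag can obstruct the release machinery, while a variant may bind normally but fail to hydrolyse ATP or change conformation. Compare it with untagged wild type at native levels, and move or cleave the tag. If the factor is also your purification bait, it will stay on the beads even after release, so follow the particle into the supernatant or capture through another component.

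A nominally dead ATPase variant may also split one ATP and stay trapped because it cannot release the products, as RIOK1 D324A appears to do. Consider this if the particles mature with the variant still attached. To check, load with alpha-labelled ATP, wash, denature and look for retained ADP by thin-layer chromatography. More ATP is unlikely to help, so use wild type if you need release.

Alternatively, the factor may be aggregated or stuck to the beads, particularly if it is recombinant and in excess. Preclear it by centrifugation, use near-stoichiometric amounts, and try blocked beads with 0.01 to 0.05% nonionic detergent. Finally, the particles may be too immature or irreversibly stalled, in which case use fresh material purified through a later-stage bait.

To separate these in one experiment, compare buffer, ATP, ATP plus extract, and nucleotide-depleted extract plus AMP-PNP, alongside factor without particles. ATP-dependent rescue by extract indicates a missing component, whereas factor pelleting alone indicates aggregation or sticking. If soluble wild type stays bound even with extract, suspect the particles. Load equal proportions of each fraction and probe for a core protein, so that disintegration isn't mistaken for release.

If nothing works, check on a sucrose gradient that the factor really migrates with the particles, then follow release in cells by depleting and restoring the suspected enzyme.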